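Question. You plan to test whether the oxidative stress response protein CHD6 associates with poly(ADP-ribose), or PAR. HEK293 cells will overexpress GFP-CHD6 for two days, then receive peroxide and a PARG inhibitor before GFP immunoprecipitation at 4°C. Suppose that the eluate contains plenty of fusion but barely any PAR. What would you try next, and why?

Model answer. The same cells must both overproduce the bait and manufacture its ligand. Whenever a bait restrains the pathway supplying its partner, adding more bait can leave less to catch.

Excess CHD6 strongly suppresses peroxide-induced PAR, probably by altering antioxidant defenses. The assay is thus biased toward a false negative, and more PARG inhibitor cannot save polymer that was never synthesized.

I would confirm the shortage by comparing total PAR in cells expressing the fusion or GFP alone, with and without peroxide, keeping PARG inhibited. If induction has collapsed, I would provide the polymer myself. I would load streptavidin-agarose with 50 µL of 10 µM biotin-PAR, quench with biotin, and rotate 5 µL of beads with 2 mg of extract for two hours at 4°C. After washing, I would blot for GFP, with biotin-only beads and GFP alone as negative controls and GFP-CHD4 as the positive.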